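A hasty reader of cell counts can declare a successful depletion a failure. When dendritic cells, a class of immune cell, are repeatedly removed from inflamed mouse lungs, their total may hold steady. The conventional kinds do disappear, but an inflammatory kind, counted alongside them, increases enough to fill the gap.

Behavioural averages mislead similarly. Attentive mice choosing between two sides tend to switch after a mistake. During inattentive spells they stick to one side and accumulate errors, so the combined record can suggest that they repeat mistakes. In each case, one figure contains opposing trends.

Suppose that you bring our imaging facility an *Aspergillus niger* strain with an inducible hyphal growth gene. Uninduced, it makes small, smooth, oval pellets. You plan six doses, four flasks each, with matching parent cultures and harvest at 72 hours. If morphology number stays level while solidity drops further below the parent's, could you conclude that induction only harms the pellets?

Morphology number is itself a combination, and stays level whenever its terms offset each other. For roughly elliptical pellets it is about (solidity/aspect ratio)^1.5. A steady score with falling solidity therefore implies rounder pellets, a change hidden like the loss of conventional immune cells. Ranking on solidity could even give a backwards answer, as the mouse record does, and discard your best dose. Here, though, it is the formula that needs splitting, with no cells or trials to sort.

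You could not conclude harm. Stunted hyphae make a fairly smooth surface, and patchy return of normal ones makes it ragged, cancelling the benefit of rounding. That explanation rests on visual inspection, so examine your own pellet edges for healthy outgrowth, damage or faulty outlining. Plot every measurement against dose, using flasks as replicates. Rank by gaps from the matched parent in diameter, aspect ratio and pelleted percentage, and leave solidity out unless the images show it tracking recovery.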